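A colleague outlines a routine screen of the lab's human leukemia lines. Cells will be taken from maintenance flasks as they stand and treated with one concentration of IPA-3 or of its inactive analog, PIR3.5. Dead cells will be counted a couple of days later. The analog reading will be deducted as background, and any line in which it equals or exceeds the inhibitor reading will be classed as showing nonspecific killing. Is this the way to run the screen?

The deduction and the classification rule should both go. An inactive analog can have toxicity that the inhibitor does not share. PIR3.5 does little harm to most leukemia lines, but in HL-60, 20 μM for 48 hours can leave about nine cells in ten dead, against three in ten with IPA-3. The reason is unknown. Your rule would call that line's response nonspecific without evidence about IPA-3's mechanism.

Add a DMSO arm for every line, drawn from the same culture as both compounds. Accept PIR3.5 where it stays close to DMSO, remembering that this falls short of proving PAK dependence. Where it kills substantially, test a second lot, followed by an unrelated PAK inhibitor and genetic depletion.

Also reseed to a fixed density, since some lines accumulate more IPA-3 per cell when sparse. Equal dosing does not ensure equal exposure, so take one-hour flow readings at 405 nm excitation and 450 nm emission, and calculate treated minus untreated mean fluorescence, divided by cell volume.

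Run the screen with these changes, and list lines killed by the analog as unresolved.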